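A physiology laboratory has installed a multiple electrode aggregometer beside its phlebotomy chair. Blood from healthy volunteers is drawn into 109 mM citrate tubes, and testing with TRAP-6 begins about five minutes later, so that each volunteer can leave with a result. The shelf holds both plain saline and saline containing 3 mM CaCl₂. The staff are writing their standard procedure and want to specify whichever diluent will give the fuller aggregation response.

The better diluent for citrated blood depends on the time since the draw. Citrate binds calcium, and adding some back helps in rested blood. At five minutes, however, the TRAP response with calcium is roughly 30% below its rested level, while the plain-saline response is already full. Plain saline therefore appears to give more aggregation, and this laboratory should choose it.

Mix 300 µL of warm 154 mM NaCl with 300 µL of blood and incubate for three minutes at 37 °C. Add 20 µL of 1 mM TRAP-6 and record the area under the curve for six minutes. Log every sample's delay.

If testing moves to 30–120 minutes, the preferred routine window, use saline with 3 mM CaCl₂. For ADP, always wait 30 minutes, because neither diluent prevents a depressed early response.

The evidence is limited to healthy adults, and the mechanism and crossover time are unknown. To check locally, split several donors' samples between both diluents at five and 30 minutes, then calculate the mean paired difference and its confidence interval at each time.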